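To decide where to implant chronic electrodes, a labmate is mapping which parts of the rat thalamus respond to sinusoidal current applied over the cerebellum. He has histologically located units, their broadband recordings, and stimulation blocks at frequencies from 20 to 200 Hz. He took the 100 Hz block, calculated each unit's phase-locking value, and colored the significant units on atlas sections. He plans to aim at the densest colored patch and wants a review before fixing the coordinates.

The map depends on who counts as a responder, and this score can omit some of the strongest. Thalamic cells often lock to two phases half a cycle apart, probably because oppositely oriented Purkinje cells are excited in turn and their outputs converge. Those phase vectors cancel. In anesthetized rats, this shape can account for most responders around 100 Hz, so an empty patch could be an excellent target. I would rebuild the map as follows.

Start by subtracting a moving cycle-averaged artifact template from the broadband signal, since a notch at the stimulus frequency leaves harmonics. Compare spike waveforms across phases, because residual artifact or missed spikes at both current extremes can create false double peaks.

Then make the essential change. For each unit in every block, draw the histogram of its N phases θ and compute PLV2 = |mean(exp(2iθ))| alongside PLV1 = |mean(exp(iθ))|. Doubled angles from opposite peaks reinforce each other. Color the unit according to the greater of the two values.

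For independent spikes, that maximum has a 1% chance level near 2.3/√N. Use a conservative 4.2/√N, bearing in mind that several frequencies are tested. Verify chance on these trains, especially bursty ones, using false periods unrelated to the stimulus or its harmonics.

Give significant units a separate bimodal symbol when PLV2 is above PLV1. A significant PLV2 is not enough, as a single sharp peak also produces one. The symbols describe histograms and should not be read as different wiring.

Plot both scores and the bimodal fraction against frequency to see whether 100 Hz is the right block to map. Follow each peak's unwrapped phase across frequencies too. Its slope in radians per hertz, divided by 2π, should give a delay of roughly 5 ms.

Last, redraw the map with other cutoffs, and fix the coordinates only if the target stays put.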